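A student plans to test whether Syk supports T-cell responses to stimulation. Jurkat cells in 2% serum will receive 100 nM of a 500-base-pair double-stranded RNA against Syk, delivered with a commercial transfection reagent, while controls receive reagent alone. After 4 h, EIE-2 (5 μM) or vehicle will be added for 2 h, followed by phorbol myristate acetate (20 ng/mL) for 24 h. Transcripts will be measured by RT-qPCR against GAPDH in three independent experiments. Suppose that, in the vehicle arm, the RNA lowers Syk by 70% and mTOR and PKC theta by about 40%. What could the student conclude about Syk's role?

The treated cells differ from the controls in two ways: they receive a Syk sequence, and they receive long double-stranded RNA. Mammalian cells treat a 500-base-pair duplex as a sign of viral infection. It can activate PKR, which suppresses translation, the OAS–RNase L pathway, which degrades RNA, and sensors that induce interferon and apoptosis. Jurkat cells need not have every pathway intact for this to matter, and 100 nM is a heavy dose, roughly 33 µg/mL. Reagent alone reproduces none of this.

Normalising to GAPDH would cancel the damage only if every transcript fell equally. Transcripts differ in turnover and stress regulation, so nonspecific effects could readily produce 40% decreases and contribute to the fall in Syk itself. Also, phorbol ester activates PKC directly, downstream of where Syk acts in receptor signalling, so this stimulus largely bypasses the role being tested.

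The student could conclude only that this RNA lowers the three transcripts relative to GAPDH. A general double-stranded RNA response is the likelier explanation for the mTOR and PKC theta changes, so they would not show that Syk supports stimulation, and the EIE-2 comparison would inherit the same problem. I would switch to two independent siRNAs of about 21 nucleotides with a matched non-targeting control, confirm that these Jurkat cells express Syk protein and lose it, and stimulate through CD3/CD28, measuring IL-2 or CD69. Rescue with siRNA-resistant Syk would then tie any effect to Syk.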